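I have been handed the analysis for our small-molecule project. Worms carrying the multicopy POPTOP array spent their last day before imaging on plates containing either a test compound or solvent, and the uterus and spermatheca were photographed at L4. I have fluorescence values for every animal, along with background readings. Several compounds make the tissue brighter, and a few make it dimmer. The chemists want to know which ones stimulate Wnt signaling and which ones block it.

I can't sort these by brightness. In this tissue POPTOP can rise with nuclear POP-1, and losing LIT-1, an activator that drives POP-1 export, raises it two- to threefold. A compound that blocks export could look like our best stimulant. The POP-1 link is only correlative and labs report mixed results, so I need to check our own strain first.

1. I will run sys-1 RNAi, expecting roughly tenfold dimming, and a temperature-sensitive lit-1 mutant shifted for the final day, expecting brightening.
2. I will divide each background-subtracted intensity by the matched control mean, setting thresholds from control variation because basal signal is low and noisy. For now, hits only "raise" or "lower" the reporter.
3. I will retest bright hits on pop-1 or sys-1 RNAi. The increase should vanish, although that won't prove that endogenous targets follow it.
4. I will image GFP::POP-1 and LIT-1::GFP in the treated gonad, since whole-worm blots can miss local changes. More nuclear POP-1 with less LIT-1 would suggest impaired export.
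5. I will count seam cells, normally 16 per side. Fewer suggests the unsignaled fate, while about 35–45 suggests lost POP-1 repression. Late exposure could miss this, so I will start with mothers at a tolerated dose.
6. I will divide posterior by anterior nuclear GFP::POP-1 in seam sisters. About 0.75 is normal, and values nearing 1 mean lost asymmetry.

The calls will rest on those last three steps, read together, because seam cells are indirect evidence about the gonad and both too little and too much LIT-1 reduce their number. A brightening compound with excess nuclear POP-1 and fewer seam cells may actually weaken signaling. Anything uncorroborated goes back to the chemists unclassified.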